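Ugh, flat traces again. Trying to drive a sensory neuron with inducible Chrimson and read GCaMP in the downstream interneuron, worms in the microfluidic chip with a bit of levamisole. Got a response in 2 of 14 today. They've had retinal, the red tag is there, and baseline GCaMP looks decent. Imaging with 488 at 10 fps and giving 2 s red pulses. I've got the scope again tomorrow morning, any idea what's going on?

My best bet is that your 488 nm imaging light is already driving Chrimson. It absorbs blue appreciably, so the circuit can be saturated or adapted before the red pulse arrives, and that decent baseline may be an activated cell.

Test this first tomorrow. Find and focus under dim transmitted light, rest the worm in darkness for two or three minutes, then record from the very first blue frame with no red. A rise at onset that plateaus or sags, and is absent in no-retinal siblings, points to crosstalk. Then cut the blue five to tenfold, using binning, 10 to 20 ms exposures at 3 to 5 fps, and illumination only during exposure. If you can, close the field stop to keep blue off the sensory neuron. Try a few red pulses 60 seconds apart.

Next most likely is too little working Chrimson, since the tag glows with or without retinal bound. If they only had retinal before induction, it may have run out before the protein was made. Tonight, put worms on fresh lawns made with 100 to 500 µM retinal and keep them there in the dark, during and after induction, until loading. Check that a few unparalyzed animals give the expected behaviour under red light. Also measure the red at the sample, aiming for around 1 to 5 mW/mm² at 590 to 630 nm, as a dichroic may be blocking it. Avoid checking the red tag until afterwards, because its excitation light drives Chrimson hard.

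If they respond on the plate but stay flat under dim blue, suspect the prep. Levamisole is a cholinergic agonist and can alter circuit activity, so try a few without it, and let them settle for five minutes in the chip.

As a fallback, deliver the sensory neuron's natural stimulus. A response puts the problem on the Chrimson side, while none points to the prep or a weak or inhibitory connection. Do pull up today's two responders before you go, because if they had the least blue exposure, that supports crosstalk.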